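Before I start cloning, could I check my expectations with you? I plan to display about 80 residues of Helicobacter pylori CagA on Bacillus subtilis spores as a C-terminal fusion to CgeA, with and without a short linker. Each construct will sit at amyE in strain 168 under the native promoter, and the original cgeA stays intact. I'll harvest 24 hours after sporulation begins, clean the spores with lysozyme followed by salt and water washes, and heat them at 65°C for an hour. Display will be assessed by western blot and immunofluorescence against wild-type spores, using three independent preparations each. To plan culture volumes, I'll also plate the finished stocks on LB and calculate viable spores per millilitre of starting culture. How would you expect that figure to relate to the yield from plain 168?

Your plate count combines how many spores form, how many survive cleaning and heating, and how many then produce separate colonies. Western blots and immunofluorescence could look fine despite a loss at any of these stages, so it is worth asking whether the fusion could cause one.

The most obvious route is a disturbed coat that lets lysozyme through or impairs germination. To matter for culture volumes, that would have to cost you something like half the spores. CgeA, however, is made late and sits in the crust, the outermost layer. It is not one of the morphogenetic proteins that build the underlying coat, which provides the lysozyme barrier. Survival at 65°C depends mainly on the dehydrated core and cortex, and the germinant receptors lie in the inner membrane. An extra 80 residues on CgeA, with the native protein still present, is unlikely to compromise any of these. Disrupting amyE should also cost nothing in ordinary sporulation medium.

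A subtler possibility is that an altered crust makes the spores stickier, so that they are lost on tubes or plate as clumps. Crust defects can do this, but the fusion would have to interfere substantially with the native CgeA and its associated polysaccharide layer. I think that is unlikely here, and heavy clumping would be visible on your immunofluorescence slides.

I would expect both constructs, with or without the linker, to give about the same number of viable spores per millilitre as plain 168, within ordinary variation between preparations. Plan the same culture volumes for all three strains. As a rough guide, a well-aerated culture in Difco sporulation medium gives 10⁸ to 10⁹ spores per millilitre, so budget from the lower end to cover washing losses, or use your own figure for 168.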